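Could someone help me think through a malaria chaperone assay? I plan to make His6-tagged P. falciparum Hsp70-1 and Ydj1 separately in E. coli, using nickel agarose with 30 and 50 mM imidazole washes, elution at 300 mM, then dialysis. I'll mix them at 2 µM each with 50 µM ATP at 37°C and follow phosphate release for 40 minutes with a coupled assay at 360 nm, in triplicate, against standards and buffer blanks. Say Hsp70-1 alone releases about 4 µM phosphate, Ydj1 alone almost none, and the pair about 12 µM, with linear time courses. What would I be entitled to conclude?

Nickel preparations from E. coli can carry DnaK, which is itself an ATPase stimulated by J proteins, so it is worth asking whether it could supply your signal. The nearly silent Ydj1 sample rules out an important contribution from that preparation alone, leaving any DnaK in the Hsp70-1.

The extra 8 µM phosphate over 40 minutes is 0.2 µM per minute. Without its exchange factor GrpE, even stimulated DnaK turns over only roughly once per minute. You would need about 0.2 µM, or a tenth of your Hsp70-1 preparation. That is heavy contamination for an overexpressed protein washed with 50 mM imidazole, and a more ordinary percent or so would explain little of the increase.

You can reasonably conclude that Ydj1 stimulates the steady-state ATPase activity of Hsp70-1 about threefold, from 0.05 to 0.15 ATP per Hsp70-1 per minute. The linear traces, with only about a quarter of the ATP consumed, support those rates. This is good evidence of a functional co-chaperone partnership in vitro.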